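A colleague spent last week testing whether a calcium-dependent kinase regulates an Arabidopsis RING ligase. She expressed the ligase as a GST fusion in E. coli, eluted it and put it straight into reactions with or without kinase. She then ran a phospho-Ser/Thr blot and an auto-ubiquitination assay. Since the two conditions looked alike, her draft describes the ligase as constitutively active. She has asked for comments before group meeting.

The conclusion needs a sample known to lack phosphate, and neither condition supplies one. Bacterial Ser/Thr kinases can apparently modify a recombinant ligase enough to turn it on. Matching lanes would then be expected even if phosphorylation were essential. Nobody knows how common this is, so her preparation needs its own test.

Unless intact mass spectrometry shows unmodified protein, she should repeat the work with four samples. The first stays untreated. The second goes through every step without phosphatase. The third receives lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, at a dose that drives the signal to its floor, and is then repurified. Stopping the reaction with EDTA or heat would endanger the RING domain. The fourth is part of the third, incubated with kinase, calcium, magnesium and ATP, beside a kinase-dead control.

She should normalize phospho-signal to the ligase's GST band and assay equal quantities. Her wording holds for this assay if demonstrably dephosphorylated ligase stays active. If signal and activity decline and the kinase restores them, the draft should instead say that phosphorylation probably stimulates the ligase.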